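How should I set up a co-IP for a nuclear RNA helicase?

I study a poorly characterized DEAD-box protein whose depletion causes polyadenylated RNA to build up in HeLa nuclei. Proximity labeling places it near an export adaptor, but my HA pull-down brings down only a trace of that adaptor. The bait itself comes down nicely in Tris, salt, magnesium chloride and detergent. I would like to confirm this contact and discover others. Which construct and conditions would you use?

What a DEAD-box protein brings down depends on its nucleotide state, and it can go on cycling and shedding partners in a lysate that contains magnesium and ATP. Since hydrolysis requires the metal, your buffer offers a way to intervene after complexes have formed normally.

Stay with the full-length wild-type construct. Someone will probably suggest the Vasa-style E→Q change in motif II, but its effect does not reliably transfer. A mutant can lock onto RNA and still be worse at binding the protein you want. Use one only after it wins a direct comparison.

Make a base of 30 mM HEPES-KOH, pH 7.3, with 150 mM potassium acetate, 5 mM DTT, 0.1% NP-40 and protease inhibitors. Make sure your HA resin tolerates DTT. Then split the cells before lysis:

- Tube A gets 1 mM EDTA, with neither magnesium nor ATP. This is your attempt to stall release.
- Tube B gets 5 mM magnesium acetate.
- Tube C gets that magnesium plus ATP or AMP-PNP.

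Set up the same tubes with untagged cells. Incubate the extracts with resin for an hour at 4°C, then wash each three times in its own buffer. Blot the eluates, take the ratio of adaptor to recovered bait, and see which condition stands furthest above background. Readers without a candidate can use bait-specific bands on a silver gel.

Do not skip tube C. The export helicase URH49, for example, needs nucleotide to bind ALYREF, yet ATP dislodges several of its other partners. For the same reason, send both nucleotide-free and nucleotide-containing samples for discovery proteomics.

The case for EDTA comes from limited insect-cell work, so treat tube A as a test. It is unsuitable for complexes held together by divalent metals, and activity assays will need magnesium restored. Finally, extra hits may be nonspecific, so follow up with reverse IPs of the native proteins and binding assays using purified helicase.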